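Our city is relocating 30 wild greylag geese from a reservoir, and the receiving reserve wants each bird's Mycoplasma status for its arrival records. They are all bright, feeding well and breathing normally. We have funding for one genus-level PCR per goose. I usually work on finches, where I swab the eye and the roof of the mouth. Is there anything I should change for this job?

Yes, take the sample from the cloaca. Unlike your finches, geese tend to harbour mycoplasmas there, even when wild and perfectly well, so mouth swabs could label many carriers negative. Slide a sterile synthetic swab 1–2 cm into the vent, turn it gently against the lining, and request genus-specific 16S PCR with a control for faecal inhibition. The evidence is thinner for greylags than for white-fronted or bean geese, so compare both sites in several birds if funds and permits allow. Record positives as DNA detections, which do not establish illness.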